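Dear colleague,

A mouse can look perfectly well while troponin from its injured heart floods its blood. When it sickens, days after the damaging dose, the marker may be normal again, probably because leakage has subsided while clearance continues. Any evidence that is steadily removed can vanish before we collect it. That brings me to your plan.

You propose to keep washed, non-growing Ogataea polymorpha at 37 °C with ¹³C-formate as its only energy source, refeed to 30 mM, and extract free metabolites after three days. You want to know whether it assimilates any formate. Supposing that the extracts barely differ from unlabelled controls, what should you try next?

You too would be arriving late to measure something perishable. Assimilation supplies label as the heart supplies troponin, and metabolic turnover removes it. A blank extract could make you deny an ability that your yeast has.

In non-growing Komagataella phaffii on formate alone, labelling rises and then, methionine aside, falls by 72 hours despite refeeding. Probably the cells starve and old, unlabelled carbon dilutes the pools. For your species I can only suspect this.

So try a shorter incubation. Take your main harvest at about 24 hours, and add samples at 2 and 72 hours, each with unlabelled controls. Measure leftover formate at every feed, and harvest sooner if consumption drops sharply. If my suspicion is right, an earlier extract should hold more label than the last.

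With best wishes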